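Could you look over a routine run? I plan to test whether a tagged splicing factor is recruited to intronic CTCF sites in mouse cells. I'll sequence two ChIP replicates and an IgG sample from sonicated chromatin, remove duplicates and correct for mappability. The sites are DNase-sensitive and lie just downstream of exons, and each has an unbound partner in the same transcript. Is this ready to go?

Your two sets differ in a property that can raise the readout by itself, and the set with more of it will seem to have more of whatever you are measuring. Microscopists face this when a scarce protein gives speckled images: noise probably lowers its correlation with a membrane marker, so greater abundance can pass for closer association.

For you, that property is DNA yield. Probably because they are accessible, these sites can show a two- to threefold bump before immunoprecipitation. You could call that recruitment, since it survives both your corrections while IgG and unbound sites stay flat.

Before running, add input from the same chromatin, sequenced about as deeply and processed identically. Plot ChIP and input at both sets, then test whether ChIP per input differs. If it doesn't, report no detectable enrichment. If CTCF sites come out higher, rule out a dip in input. Then show that the enrichment vanishes with the same antibody in untagged cells, because active regions can exceed input without the target.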